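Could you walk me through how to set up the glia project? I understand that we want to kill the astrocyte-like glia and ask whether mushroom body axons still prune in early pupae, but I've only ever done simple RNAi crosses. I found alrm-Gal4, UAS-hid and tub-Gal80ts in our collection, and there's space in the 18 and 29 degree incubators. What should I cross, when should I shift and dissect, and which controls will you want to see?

Use balancers to combine tub-Gal80ts with alrm-Gal4, checking their chromosomes first, then cross virgins to UAS-hid males at 18°C, where Gal80ts blocks killing.

Shift to 29°C in early third instar, about six days after laying. Collect white prepupae, keep them at 29°C, and dissect 6 and 18 hours later, aiming for ten brains per group. Anti-FasII should show the larval gamma lobes gone by 18 hours in controls. Dissect wandering larvae too, to confirm the lobes formed normally.

I'd want driver-only and UAS-hid-only controls shifted alongside, plus the full genotype kept at 18°C and matched by stage, since development takes roughly twice as long there.

First, pilot the killing with anti-Gat staining at pupariation and both pupal time points, comparing processes around the lobes with controls. Hid can take days to remove neurons, and glia may also linger into pruning. If astrocytes survive, shift earlier or add UAS-rpr. If larvae die, shift later.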